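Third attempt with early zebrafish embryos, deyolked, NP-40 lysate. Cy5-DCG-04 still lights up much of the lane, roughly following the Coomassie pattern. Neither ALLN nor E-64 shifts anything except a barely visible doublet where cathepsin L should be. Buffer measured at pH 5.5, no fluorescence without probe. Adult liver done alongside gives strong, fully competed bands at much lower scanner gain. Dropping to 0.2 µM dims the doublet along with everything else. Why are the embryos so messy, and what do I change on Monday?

Standard Cy5-DCG-04 is an ethyl ester that can label bulk protein, including residual yolk. Liver has enough cathepsin to outshine that, but early embryos probably don't. The doublet is probably real, so first try the free acid, which can be more selective.

1. Just before use, incubate 100 µM probe in 10 mM NaOH and 10% DMSO for one hour in the dark. Compare it with untreated probe to check that the doublet survives.

2. Label at 1 µM for 30 minutes, with and without 50 µM E-64 pretreatment. Acetone-precipitate before boiling so leftover probe can't react with denatured protein.

3. If it's still messy, enrich the target. Wash twice more after deyolking, then homogenize 100 to 200 embryos without detergent in cold, buffered 250 mM sucrose. Spin at 800 g for 5 minutes, then spin the supernatant at 20,000 g for 20 minutes. Extract that lysosome-rich pellet at pH 5.5 with NP-40 and fresh DTT, and clear it.

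4. Run your old lysate, a preheated aliquot and the yolk fraction alongside. A pattern that survives heating confirms background. Yolk has its own cathepsins, so you may be discarding much of the activity.

5. Mix embryo and liver lysates in one tube. Weaker liver bands would suggest an embryo inhibitor.

If the doublet stays marginal, measure E-64-sensitive Z-FR-AMC cleavage for combined cathepsin B and L activity, or enrich with biotinylated DCG-04. Low activity may simply be the true result at this stage.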